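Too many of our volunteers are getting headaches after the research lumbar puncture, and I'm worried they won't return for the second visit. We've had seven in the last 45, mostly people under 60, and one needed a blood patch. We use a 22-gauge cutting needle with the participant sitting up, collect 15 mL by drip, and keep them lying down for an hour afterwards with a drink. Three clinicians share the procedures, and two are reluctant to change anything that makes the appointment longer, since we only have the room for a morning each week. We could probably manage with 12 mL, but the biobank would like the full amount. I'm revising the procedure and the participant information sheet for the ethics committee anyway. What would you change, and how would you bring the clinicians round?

Switch to a 22-gauge pencil-point needle (Sprotte or Whitacre) with an introducer. It should at least halve your 16% headache rate, with similar flow. Keep the 15 mL, since saving 3 mL is unlikely to help, and drop the compulsory hour lying down, which doesn't prevent headache.

That freed hour is your pitch to the clinicians, alongside fewer headaches and blood patches with no more failed taps. Offer a few supervised procedures each, then audit the next 40. If headaches persist, try lying participants on their side, or 24-gauge needles with gentle aspiration. Put both options in this amendment.

The information sheet should give your current rate, the expected reduction, the higher risk in younger people, the possibility of a blood patch and a 24-hour contact number. Phone everyone on day two.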